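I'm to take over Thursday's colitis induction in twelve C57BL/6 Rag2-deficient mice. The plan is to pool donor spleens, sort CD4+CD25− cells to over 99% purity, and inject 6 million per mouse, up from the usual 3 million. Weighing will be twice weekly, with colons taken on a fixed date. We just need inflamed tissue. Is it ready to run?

The doubling makes me pause. Keeping a cell population's makeup constant doesn't guarantee its behaviour, because greater numbers can sustain cooperation that fails among fewer cells. With whole CD25-depleted splenocytes, going from 20 to 40 million can prevent colitis altogether, and 6 million conventional CD4 cells is just what that protective dose contains.

But the number alone isn't sufficient. Rebuilding regulation also takes residual CD25−Foxp3+ cells, plus B cells to let converted regulatory cells accumulate. I'll probably carry over the first. The sort excludes the second, though, and Rag2-deficient hosts make none of their own.

With that partner missing, the reversal doesn't apply. Purified CD4 cells still cause colitis at 6–10 million, so I should get my tissue. I'll book the sorter and inject 6 million on Thursday as written.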